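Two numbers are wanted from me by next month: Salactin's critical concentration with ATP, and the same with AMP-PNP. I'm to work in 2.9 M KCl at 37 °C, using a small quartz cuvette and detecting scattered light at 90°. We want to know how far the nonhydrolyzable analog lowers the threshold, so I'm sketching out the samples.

Normally I would mix an actin with salt and nucleotide and look for scattering. The trouble is that Salactin can show none under those conditions, even though it pellets with ATP. I might end up with no ATP threshold to compare against. With 17.6% PEG 8000 in the cuvette, scattering gives critical concentrations close to the PEG-free pelleting values, so PEG belongs in both arms.

First comes an exchange into 2.9 M KCl buffer without ATP, which also keeps stray ATP out of the analog samples. With no tryptophan in the protein, I'll rely on BCA for the stock concentration.

Next come the dilutions. For ATP, 0.25 to 3 µM will straddle the expected value of around 1 µM. The AMP-PNP threshold is severalfold lower, so that series will cover 0.05 to 1 µM. I need two copies of each.

One copy is for scattering. It receives 17.6% PEG 8000 plus either 3 mM MgATP or 2 mM MgAMP-PNP. I'll add ADP tubes and tubes without protein, holding PEG and final KCl constant, and suspect aggregation or crystallized salt if they brighten. An endpoint at three hours and 37 °C works, so I'll read then at 315 nm, remove the blank signal and find where each curve turns upward.

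The other copy is my pelleting reference and stays free of PEG. It receives 2.5 mM of the appropriate Mg-nucleotide, sits for three hours at 37 °C, and spins at 436,000 × g for 30 minutes at the same temperature.

I should expect scattering to fall short of pelleting by around a tenth of a micromolar. That is minor for ATP but about a third of the AMP-PNP value, so mixing methods would distort the comparison. I'll present all four as apparent critical concentrations and calculate the fold change within each method.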